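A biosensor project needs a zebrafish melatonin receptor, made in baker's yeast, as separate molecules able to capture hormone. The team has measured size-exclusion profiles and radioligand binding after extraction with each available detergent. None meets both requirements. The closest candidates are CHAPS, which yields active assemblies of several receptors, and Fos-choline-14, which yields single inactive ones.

Useful yield equals total receptor multiplied by the monomeric share and by the share of monomers that bind. Fos-choline-14 raises the first share and CHAPS supports the second, so combine them. A little CHAPS suffices because it joins existing micelles without having to form its own. Making it dominant sacrifices the first share to oligomers.

Thus hold CHAPS at 0.1% (w/v), with Fos-choline-14 at 0.25% for solubilization and 0.1% on the columns, never lower. Only MT1 supports these values, so verify both size and binding for the fish protein.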